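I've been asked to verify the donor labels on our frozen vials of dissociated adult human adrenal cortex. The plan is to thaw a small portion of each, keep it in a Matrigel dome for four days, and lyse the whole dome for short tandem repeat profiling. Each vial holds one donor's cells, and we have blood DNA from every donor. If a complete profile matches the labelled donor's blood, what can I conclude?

I notice that we'd be immobilising cells that divide little and normally build organoids by clustering. Gel probably interferes with that. Adult adrenocortical cells grow adherently in Matrigel and are largely lost on passaging, so for expansion I'd choose suspension.

That could mislead me only if my answer depended on how many cells persisted or how they were organised. These cultures may well make no organoids, but whichever cells remain will carry their donor's repeats, and a complete profile means that there was enough DNA.

A match would therefore confirm the label. I'll use the domes as planned, extract DNA on day four, and compare the alleles with those in the blood.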